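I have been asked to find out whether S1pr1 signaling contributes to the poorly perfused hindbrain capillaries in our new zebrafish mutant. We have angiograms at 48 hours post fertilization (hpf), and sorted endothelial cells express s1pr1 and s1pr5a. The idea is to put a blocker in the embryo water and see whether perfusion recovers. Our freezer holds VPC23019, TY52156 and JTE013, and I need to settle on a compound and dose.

The labels point to VPC23019, but they describe mammalian receptors. In zebrafish, 50 µM appears to block S1pr1, S1pr2, S1pr3a and S1pr5a, so I couldn't separate my two candidates. TY52156, sold for S1PR3, is my better starting point because it acts selectively on S1pr1 at 100 µM. Even JTE013 misleads, failing to rescue S1pr2 overexpression at 50 µM. I can't assume that dropping to 1 µM would restore the advertised selectivity.

These assignments rest on limited rescue evidence without binding data, so I'll check them:

1. I'll inject receptor mRNAs separately at the one-cell stage: 150–300 pg of s1pr1, 20 pg of s1pr2, and 300 pg of s1pr3a or s1pr5a, adjusting until each phenotype is reproducible.
2. I'll split each group between antagonists and vehicle from 5.5 to 24 hpf.
3. I'll compare the fractions affected and keep the drug and dose that rescue only S1pr1 overexpression.

Then I can treat the mutants and confirm any recovery by transient CRISPR knockout of s1pr1.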